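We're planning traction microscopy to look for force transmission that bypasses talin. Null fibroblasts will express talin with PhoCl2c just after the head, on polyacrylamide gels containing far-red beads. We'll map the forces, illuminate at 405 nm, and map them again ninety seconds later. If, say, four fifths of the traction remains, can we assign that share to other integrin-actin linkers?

You would be measuring one pathway by what is left after removing another. That subtraction works only if the removal is complete by the time you look, because whatever survives gets credited to the alternative. In your case, each talin molecule still connected at ninety seconds would count as a bypass, inflating the role of the other linkers.

You have good reason to expect survivors. It sounds plausible that a stretched photocleavable protein would come apart at once, but talin fitted with either PhoCl or PhoCl2c doesn't collapse cells, even during lengthy illumination at about 1,000 mW/cm². Why is an open question. Such exposure can also make noncleavable adhesions retract, probably through light damage, so even your missing fifth would be ambiguous.

I would move to two chains held together by AsLOV2 and Zdk2, split after residue 447. In the dark that bond lasts nearly three minutes on average at 11 pN, and it releases under repeated 458 nm pulses of only about 3 mW/cm². Get the V416L version, as its slower rebinding makes disruption most dependable, and continue pulsing through the second map. Give light-insensitive AsLOV2 cells the same dose, and watch the labeled rod leave the head. Since some links can still reform, report the remaining traction as an upper limit on the bypass.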